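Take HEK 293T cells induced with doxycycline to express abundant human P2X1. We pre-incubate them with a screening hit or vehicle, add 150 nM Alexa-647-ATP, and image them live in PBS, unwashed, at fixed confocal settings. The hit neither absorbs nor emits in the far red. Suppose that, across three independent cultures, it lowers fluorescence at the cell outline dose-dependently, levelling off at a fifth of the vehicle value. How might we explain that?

My first thought is that the hit stops labelled ATP from binding P2X1. If that proved wrong despite clean vehicle and optical controls, where would I have been misled?

Those controls can't tell me what the probe is bound to. It might stick to membranes or to native ATP-binding proteins, with the hit displacing it from there. But such sites would have to supply most of the outline signal to explain an 80% fall. The probe is highly charged and membrane-impermeant, 150 nM is low for weak surface binding, and P2X1 is abundant and binds ATP tightly once desensitised. Background could plausibly explain the remaining fifth, especially with free probe in the bath, but is unlikely to explain the part that disappears. Uninduced cells would show its size.

Nor can those controls count surface receptors. P2X1 can internalise after activation, so an agonist hit could remove some during pre-incubation. Losing four-fifths this way is a larger demand than simply blocking binding, and an agonist would occupy the ATP site anyway. I would keep this as a secondary possibility.

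My reading is that the hit reduces ATP binding to P2X1, most simply by competing for the site, although an allosteric effect would also fit. The plateau probably reflects free and nonspecifically bound probe. If excess unlabelled ATP gives the same floor, displacement is essentially complete, while a lower floor would suggest partial allosteric inhibition. A current or calcium measurement would then establish whether the hit is an antagonist or an agonist.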